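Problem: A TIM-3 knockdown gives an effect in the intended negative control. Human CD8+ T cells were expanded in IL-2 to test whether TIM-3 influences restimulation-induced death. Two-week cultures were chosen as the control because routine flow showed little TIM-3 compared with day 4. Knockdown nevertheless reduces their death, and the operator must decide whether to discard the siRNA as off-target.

Action: Establish how much TIM-3 these cells contain before rejecting the siRNA. Late effectors can be dim outside yet richer in TIM-3 overall, and that internal protein may be active. At both culture ages, surface-stain duplicate aliquots, fix and permeabilize them, then restain one for the total. Compare background-corrected late-to-early ratios for each readout. Evidence for this behavior is limited, so confirm by immunoblotting whole-cell lysates, including knockdown samples. If TIM-3 is abundant, these cultures are not a negative control. Test specificity with an independent siRNA.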